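Oxygen locks copper onto TPEN, a chelator that biologists use to deprive cells of zinc. In an ordinary incubator it can therefore remove both metals, and a process that needs copper gets recorded as needing zinc. Any blocker that disturbs a second contributor reports their combined effect under one name.

**Exercise**

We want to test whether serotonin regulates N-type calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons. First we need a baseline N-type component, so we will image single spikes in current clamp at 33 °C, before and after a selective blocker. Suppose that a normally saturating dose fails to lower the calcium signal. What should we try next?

**Solution**

The difference again includes everything the reagent disturbs. TPEN binds its second target directly, whereas N-type block can reach one indirectly, by withholding the calcium that activates BK potassium channels. The spike then widens, and extra entry through other channels can outweigh the loss. We might wrongly decide that serotonin has no N-type entry to regulate. Because the link lies within the cell, a cleaner drug or higher dose would not help.

Calcium blockers can reshape the spike enough to defeat subtraction, and T-type blockers can do so by shrinking it. Laboratories report differing effects, so check your preparation. Image voltage at the calcium site at 20 kHz in 8–10 cells, with and without blocker. Next, silence BK with 1 μM iberiotoxin and add the N-type blocker on top. A masked component should now appear as a decrease, calculated as 1 − both/iberiotoxin alone and valid for that broader spike.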